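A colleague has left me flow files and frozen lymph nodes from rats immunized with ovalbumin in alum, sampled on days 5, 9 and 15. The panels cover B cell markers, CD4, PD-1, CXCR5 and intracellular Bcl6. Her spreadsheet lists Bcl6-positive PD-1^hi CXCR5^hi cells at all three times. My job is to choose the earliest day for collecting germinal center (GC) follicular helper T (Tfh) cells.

Cells can enter the PD-1^hi CXCR5^hi gate before GCs exist, carrying only intermediate Bcl6. In mouse influenza, that gate becomes far brighter for Bcl6 as GCs mature, so her percentages could make me harvest too soon.

I'll hold the gates fixed and compare Bcl6 mean fluorescence intensity in high, intermediate and naive cells. I'll choose the first day when high clearly exceeds intermediate and both B cell counts and sections show GCs. Labs disagree about this pattern, and immunized rats may differ, so I'll check it across all three days.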